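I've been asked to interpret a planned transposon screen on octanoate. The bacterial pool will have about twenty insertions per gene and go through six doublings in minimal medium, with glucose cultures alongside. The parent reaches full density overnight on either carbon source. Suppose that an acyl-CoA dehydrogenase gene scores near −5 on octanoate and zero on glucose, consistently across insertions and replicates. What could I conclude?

A stray secondary mutation is the obvious worry, but it wouldn't explain agreement among so many independent insertions.

I'm also reading growth from a relative score, which depends on what the rest of the pool does. When nearly everything is stalled, a poor grower can score hugely and mute other signals. That is how a screen on an unusable substrate can oversell one repressor and hide the need to delete a second.

But this parent thrives on octanoate. The typical mutant, which defines zero, will really be growing, and these are the right conditions for mapping a pathway.

I'll therefore read the score normally. Falling about five doublings behind out of six would mean that these mutants hardly grow on octanoate. I'd report that disrupting this locus specifically impairs octanoate use, and list the dehydrogenase as a likely pathway enzyme.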